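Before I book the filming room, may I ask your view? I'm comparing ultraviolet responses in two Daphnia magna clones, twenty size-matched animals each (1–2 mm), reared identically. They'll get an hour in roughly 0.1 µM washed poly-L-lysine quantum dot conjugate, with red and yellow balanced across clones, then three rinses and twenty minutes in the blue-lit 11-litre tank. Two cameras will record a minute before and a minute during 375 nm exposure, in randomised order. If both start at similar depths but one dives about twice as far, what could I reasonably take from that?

My first thought is whether the label could alter their swimming. A thin coat of nanocrystals adds very little weight to a millimetre-sized animal, and a brief exposure to washed conjugate, followed by rinses, leaves little scope for poisoning. Both clones are size-matched and coated alike, so any irritation would have to affect one enough to produce a twofold difference under ultraviolet while leaving starting depths similar. That seems unlikely, and you've already balanced colour and randomised order.

Provided the gap stands clear of the scatter among individuals, you can reasonably conclude that one clone has a stronger downward avoidance response to 375 nm light under these conditions, probably for genetic reasons given their identical rearing.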